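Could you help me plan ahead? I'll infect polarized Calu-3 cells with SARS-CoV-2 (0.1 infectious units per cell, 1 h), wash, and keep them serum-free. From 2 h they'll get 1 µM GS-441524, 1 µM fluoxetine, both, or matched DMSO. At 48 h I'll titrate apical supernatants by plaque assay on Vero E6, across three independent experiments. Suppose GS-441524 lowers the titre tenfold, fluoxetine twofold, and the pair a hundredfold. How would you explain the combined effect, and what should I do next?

Start with what independent action would predict. If GS-441524 leaves 10% of the yield and fluoxetine leaves 50%, together they should leave 5%, a twentyfold drop. Your hundredfold drop is five times greater, an excess of 0.7 log.

Could the pair simply be harming the cells? Toxicity would have to remove about 80% of the remaining virus production to explain that excess. Fluoxetine generally becomes cytotoxic at roughly tens of micromolar, and GS-441524 is tolerated far above 1 µM. Serum-free medium raises free fluoxetine, but probably not enough to close that gap, and there is no strong reason to expect joint toxicity. I think this explanation is unlikely, and viability and barrier resistance in matched uninfected wells will document that.

The other question is how much a single dose pair can establish. Over several replication cycles, dose-response curves can be steep, so a modest increase in effective GS-441524 dose could also give another tenfold drop. Your result would therefore exceed Bliss independence without yet showing that the pair beats dose additivity. That limits the claim, but the added benefit stands.

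I would read this as a real, synergistic antiviral effect by the Bliss criterion at these concentrations. The likeliest explanation is action at complementary steps. GS-441524 is converted to a triphosphate that inhibits the viral polymerase, while fluoxetine accumulates in endolysosomes and disturbs acid sphingomyelinase and cholesterol handling. Because dosing starts after the initial entry, fluoxetine would be acting on later rounds of infection or on release, though the titres alone don't establish that mechanism.

Next, run a concentration matrix spanning both drugs' active ranges, with parallel viability measurements, and score log titres against both Bliss and Loewe models. Then confirm the best region in primary airway cultures, including fluoxetine levels nearer the much lower free concentrations in patients' plasma.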